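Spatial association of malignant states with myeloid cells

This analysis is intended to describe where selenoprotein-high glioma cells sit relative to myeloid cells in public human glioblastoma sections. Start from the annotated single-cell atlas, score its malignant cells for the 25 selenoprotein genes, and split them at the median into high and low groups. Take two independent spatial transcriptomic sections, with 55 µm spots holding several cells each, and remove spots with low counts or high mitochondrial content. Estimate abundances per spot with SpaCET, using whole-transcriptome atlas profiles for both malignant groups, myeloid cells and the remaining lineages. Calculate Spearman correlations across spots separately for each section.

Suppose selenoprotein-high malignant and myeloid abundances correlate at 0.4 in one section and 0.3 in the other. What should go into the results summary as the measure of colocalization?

Both abundances are inferred from the same spot counts, so one concern is that myeloid signal is partly assigned to selenoprotein-high malignant cells. Myeloid cells do express genes such as SELENOP and GPX1. However, the 25 genes only define the groups, while deconvolution uses whole-transcriptome profiles, in which many lineage markers separate myeloid from glioma cells. Leakage would have to be substantial to create correlations of 0.3–0.4, which is unlikely between such distinct lineages. The harder separation is between the two malignant groups, and that chiefly limits claims about how they differ.

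The atlas also differs from the sections in capture chemistry and cell recovery, and cell types differ in RNA content. These errors need not cancel in absolute abundances, but broadly consistent scaling has much less effect on the ranking of spots within a section, which is what Spearman correlation uses.

Finally, the estimates are fractions of a whole. Within tumour, this tends to push malignant and myeloid values in opposite directions, whereas a large area of uninvolved brain could make them rise and fall together. Shared regional enrichment would still be colocalization in the descriptive sense intended here.

The summary should therefore report the two coefficients separately: estimated selenoprotein-high malignant and myeloid abundances showed modest positive spot-level colocalization, with Spearman ρ = 0.4 in one section and 0.3 in the other. This describes co-occurrence at 55 µm resolution in these two sections, without implying direct contact or a stronger association than that of selenoprotein-low cells.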